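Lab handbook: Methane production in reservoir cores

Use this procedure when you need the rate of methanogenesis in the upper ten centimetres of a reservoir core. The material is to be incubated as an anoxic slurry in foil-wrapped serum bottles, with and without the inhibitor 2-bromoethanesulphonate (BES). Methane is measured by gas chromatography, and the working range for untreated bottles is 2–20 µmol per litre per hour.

A hasty report might reject these rates on the grounds that BES can increase methane production. It does so in roughly a third of incubations of oxygenated mountain lake water at 0.5 mM, but by nanomoles per litre per hour. Stimulation has not been excluded in sediment, yet an effect that small would vanish beside this assay's micromolar rates.

1. Divide one well-mixed slurry among six bottles under nitrogen, because oxygen suppresses methanogens and uneven solids add scatter.
2. Add the lab's usual sediment dose of BES to three bottles. Give the others the same volume of anoxic water, so that dilution is equal.
3. Incubate all six at the reservoir's bottom temperature, since the rate depends strongly on temperature.
4. Shake before each headspace sample to release trapped gas, and include dissolved methane so that each total is complete.
5. Fit a slope to the linear part of each time course, which keeps methane present at the start out of the rate.
6. Subtract the mean BES slope from the mean control slope, and record the difference as methanogenesis.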